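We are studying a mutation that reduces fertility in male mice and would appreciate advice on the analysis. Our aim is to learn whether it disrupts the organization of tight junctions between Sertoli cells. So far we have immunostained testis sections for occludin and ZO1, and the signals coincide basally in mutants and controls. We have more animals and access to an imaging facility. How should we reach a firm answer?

Base your answer on surface views of intact tubules. Sertoli junctions lie like a net lining a pipe, and a slice across the pipe catches only bits of strand. A torn net can leave the same bits, so your present images cannot exclude even severe fragmentation.

Prepare both genotypes side by side. Remove the tunica albuginea from one fresh testis per animal and gently loosen the tubules in PBS. Give them 5 minutes in 1 mg/ml collagenase at room temperature to release interstitial cells. Follow with 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂, then 25 minutes in PBS containing 0.25% Triton X-100 and 0.05% Tween 20. Wash after each treatment.

Next, block for 1–2 hours using 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS. Incubate overnight at 4°C with anti-ZO1, ideally alongside anti-WT1 for Sertoli nuclei. Wash, give secondary antibodies 1–2 hours, wash once more and mount. Test occludin or other antibodies on control tubules before relying on them.

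The decisive step is imaging. Take confocal stacks through the junctional layer nearest the objective and project by maximum intensity, excluding the opposite wall so its signal cannot bridge gaps. Ask whether ZO1 encircles cells or lies in disconnected pieces. Cover several regions per animal to allow for stage differences. Broken control networks point to handling or staining damage. You can score the fraction of fully outlined Sertoli cells per mouse, but this is unvalidated, subtle defects might escape it, and germ cell loss may affect it.

Use sections of the second testis to locate claudin-11, claudin-3 and JAM1, as the latter two can be displaced despite basal ZO1. Even with continuous outlines, check membrane contacts by electron microscopy and sealing by interstitial sulfo-NHS-LC-biotin injection in separate testes.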